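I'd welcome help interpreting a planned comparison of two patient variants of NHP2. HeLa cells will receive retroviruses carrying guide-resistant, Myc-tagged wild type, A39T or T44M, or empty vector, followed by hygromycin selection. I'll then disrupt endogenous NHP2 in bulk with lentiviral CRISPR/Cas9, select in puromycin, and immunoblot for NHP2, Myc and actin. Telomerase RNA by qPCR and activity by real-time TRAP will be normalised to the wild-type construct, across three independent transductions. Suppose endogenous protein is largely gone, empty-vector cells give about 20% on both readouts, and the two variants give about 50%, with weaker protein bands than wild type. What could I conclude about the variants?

You could conclude that A39T and T44M are partial loss-of-function variants in this system. Both yield less NHP2 protein and support less telomerase RNA and activity than wild type, while retaining some function.

The empty vector sets the floor at 20%, so a reading of 50% represents roughly 40% of the rescue achieved by wild type. A bulk knockout leaves some endogenous NHP2, and it is natural to wonder whether that supplies the variants' remaining activity. However, every group receives the same guide and selection, the blot shows that endogenous protein is largely gone, and whatever remains is already represented in the empty-vector value. It explains neither the rise above that floor nor the shortfall from wild type. The tag and vector are also shared, and agreement across three independent transductions makes a chance difference in delivery unlikely.

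The readouts fit together well. NHP2 is part of the H/ACA complex that binds and stabilises telomerase RNA, so less NHP2 means less RNA and therefore less enzyme. Because activity falls in proportion to the RNA, there is no need to invoke an additional catalytic defect.

The weaker bands point to reduced protein accumulation as the likely cause, whether through poorer folding or through poorer assembly followed by degradation. You can report that both variants lower NHP2 levels and roughly halve telomerase RNA and activity, which supports their contributing to a telomere disorder in the patients.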